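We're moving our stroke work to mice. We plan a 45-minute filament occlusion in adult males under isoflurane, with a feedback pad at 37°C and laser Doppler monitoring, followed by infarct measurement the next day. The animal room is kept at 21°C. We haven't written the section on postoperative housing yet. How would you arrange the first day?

Concentrate on the moment when the equipment stops doing the animal's regulating. Waking doesn't show that it can resume the job, and if it can't, its surroundings determine how far it drifts.

Anesthesia probably leaves temperature control impaired for a while, and mice lose heat readily. I'd suspect cooling, which could shrink infarcts and make your occlusion seem milder than it is.

Rats held at 37°C during surgery can reach about 34.5°C roughly 45 minutes after entering 21°C cages, despite rapid isoflurane clearance, and stroke fever can't be assumed to compensate. Those numbers may not transfer to mice, so pilot shams and strokes with miniature loggers reading every five minutes for 24 hours. Start with cages half over 37°C mats for six hours, and record the nearby air temperature. Compare the traces with preoperative ones at the same time of day, and extend the warming if they fall below them.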